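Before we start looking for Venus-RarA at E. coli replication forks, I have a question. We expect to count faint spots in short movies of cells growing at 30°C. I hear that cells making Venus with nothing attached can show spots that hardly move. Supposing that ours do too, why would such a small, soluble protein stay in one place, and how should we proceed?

The reason is unresolved. The effect itself is clear for Venus expressed from the recG or rep promoter: about three in ten growing E. coli show apparently motionless foci, which need neither helicase and are nearly absent from untagged cells.

You can control for it without explaining it. Since labs disagree in what they see, measure your own rate by cutting the rarA coding sequence out of the fusion, keeping its expression signals, and filming identically. Film washed stationary-phase fusion cells in salts as well. Attribute spots to forks only when the growing fusion outstrips both by more than replicate scatter.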